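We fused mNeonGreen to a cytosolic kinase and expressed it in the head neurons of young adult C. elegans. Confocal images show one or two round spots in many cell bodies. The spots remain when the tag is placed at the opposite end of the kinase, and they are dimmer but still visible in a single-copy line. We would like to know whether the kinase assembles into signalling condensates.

A spot marks concentrated fluorophore, so either the kinase or its tag could produce it. Though monomeric in vitro, mNeonGreen alone can form largely immobile foci in these cell bodies, more weakly at single copy. All your constructs retain it, so their agreement cannot distinguish the causes. You must therefore vary each component separately. Express mNeonGreen alone, matching promoter, level, neurons and age. Then retag the kinase at near-native expression with monomeric EYFP (A206K), which by itself stays diffuse. Report possible tag aggregates unless the spots survive that swap, are absent from the matching tag-only control, and agree with antibody staining.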